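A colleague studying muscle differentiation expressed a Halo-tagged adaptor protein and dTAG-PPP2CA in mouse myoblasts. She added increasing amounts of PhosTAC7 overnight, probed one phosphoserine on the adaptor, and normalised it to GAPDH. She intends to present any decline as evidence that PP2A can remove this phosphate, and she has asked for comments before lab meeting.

Phospho-signal over GAPDH also falls when the adaptor itself disappears. Chloroalkane HaloTag-dTAG bridges can cause such loss without detectable dephosphorylation, as happens with TFEB-Halo. Whether her adaptor is susceptible needs testing. She should measure total/GAPDH and phospho/total across doses, with matched expression of active phosphatase, inactive phosphatase or dTAG alone. Only a phospho/total decrease or downshift requiring compound and active enzyme supports her claim. If all three lines simply lose adaptor, she should change tags before dismissing PPP2CA, which dephosphorylates TFEB quickly through the non-covalent bromoTAG-dTAG bridge BDPIC.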